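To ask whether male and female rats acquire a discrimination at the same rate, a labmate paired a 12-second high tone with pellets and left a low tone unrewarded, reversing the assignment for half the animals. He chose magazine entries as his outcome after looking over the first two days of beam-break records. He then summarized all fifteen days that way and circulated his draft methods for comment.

The weak point is committing to one measure. A rat that initially pokes repeatedly may later enter once and stay, so its count falls while its learning improves. Switching to time would instead shortchange rats that keep poking or merely respond sooner. Either choice could turn a difference in habit into an apparent sex difference in acquisition.

The revision should present entries, percentage time and reversed latency (12 seconds less the first-entry latency), stating that inactive trials count as zero and how rats inside at onset are handled.

It should also add individually fitted principal component scores. For each rat, he should stack all trials from both tones, z-score the three measures across that stack, and take the first component without using tone labels, pointing it toward greater approach. Daily means for each cue then allow a mixed ANOVA, with sex × cue × day addressing acquisition rate.

This scoring rests on one laboratory's work, and individual weights make animals imperfectly comparable. He should check loadings and raw learning curves before claiming a difference.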